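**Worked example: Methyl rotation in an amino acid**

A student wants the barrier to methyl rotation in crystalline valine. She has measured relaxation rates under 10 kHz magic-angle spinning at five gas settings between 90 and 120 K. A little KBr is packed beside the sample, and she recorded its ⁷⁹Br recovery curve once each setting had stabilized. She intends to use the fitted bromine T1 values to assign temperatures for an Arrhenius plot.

The choice of thermometer depends on the range. Near room temperature, bromine T1 changes by only about 0.5% per kelvin. There it can differ from the bromine shift reading by some 10 K and exaggerate a span by half, even while tracking the gas settings. That behavior is not seen in every laboratory, so room-temperature users should check both readings against methanol.

This student works near 100 K, where T1 changes by roughly 2% per kelvin and a 2% fitting error costs only about 1 K. Even with frictional heating, her sample lies well inside the calibrated range of roughly 20–296 K. T1 is usually the better KBr thermometer here, and she should proceed as intended.

For each setting, she numerically solves

T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶,

with T1 in seconds and T in kelvin. A T1 of 0.69 s, for instance, corresponds to 100 K. She then converts her methyl relaxation rates to correlation times, plots their natural logarithms against 1/T, and multiplies the slope by the gas constant to obtain the barrier.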